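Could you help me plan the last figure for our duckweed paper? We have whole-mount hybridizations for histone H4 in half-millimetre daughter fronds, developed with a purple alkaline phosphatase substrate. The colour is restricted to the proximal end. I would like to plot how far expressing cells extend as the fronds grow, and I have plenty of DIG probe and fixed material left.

Use the spare material for tyramide-amplified fluorescence, because purple staining may miss stray positive cells and put your boundary too near the base. Quench and block the hybridized fronds, then apply anti-DIG, a peroxidase-conjugated secondary and fluorescent tyramide. After two days in ClearSee plus 1% Calcofluor White, take confocal stacks from end to end. Build the figure from cells with clustered dots that sense controls lack. I know of no evidence on this for duckweed H4, so check whether the boundary differs from that in equally sized purple-stained fronds.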